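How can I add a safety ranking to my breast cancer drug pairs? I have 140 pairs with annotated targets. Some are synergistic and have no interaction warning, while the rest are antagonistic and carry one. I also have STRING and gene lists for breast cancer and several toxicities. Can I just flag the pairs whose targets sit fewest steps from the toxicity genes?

That would probably flag your best pairs. By raw shortest-path separation, synergistic pairs without warnings tend to sit closer to both toxicity and cancer genes.

Instead, spread p₀ uniformly over each pair's pooled targets and iterate p ← 0.5Wp + 0.5p₀ to convergence, where W is the normalized adjacency matrix of STRING edges above 400. Rank the non-target genes, keep those above the curve's elbow, and run positive-tailed preranked enrichment against each list. Expect higher disease enrichment for synergistic pairs, and higher general toxicity and liver injury enrichment for flagged ones. Cardiotoxicity and neurotoxicity can still point backward.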